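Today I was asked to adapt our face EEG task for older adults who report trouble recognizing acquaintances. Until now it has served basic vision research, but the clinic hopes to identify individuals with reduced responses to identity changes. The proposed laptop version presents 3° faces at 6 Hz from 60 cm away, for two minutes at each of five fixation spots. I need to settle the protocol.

I should make the faces at least 6.7° tall, about 7 cm on this laptop. In young adults, detection flattens out around there. At 3°, the identity signal is so faint that only about a seventh of them would clear threshold at every spot in the time allowed. I could easily mistake a display problem for impairment, and I would have no good reason to think fixation had stopped mattering.

I will keep each eye, the nose, the mouth and just below the nasion as spots. For visitors who tire quickly, the last is a fair, though provisional, compromise. Even with the larger faces it misses roughly 15% of young adults, so one negative recording calls for retesting elsewhere on the face. A healthy 6 Hz peak cannot settle the matter, because it only shows visual synchronization.

I do not know how well these rates transfer to older people. Before interpreting anyone's result, I will check detection in age-matched volunteers without complaints and extend the recordings if they often miss.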